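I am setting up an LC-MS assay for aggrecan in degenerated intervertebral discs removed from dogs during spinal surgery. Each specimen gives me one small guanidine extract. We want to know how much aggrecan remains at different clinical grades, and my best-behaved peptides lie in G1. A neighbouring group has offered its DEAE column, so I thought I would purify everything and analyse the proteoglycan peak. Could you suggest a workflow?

Keep some of every extract off the column, because that is where you should measure total extractable G1. In degenerating discs, proteases cut G1 away from the glycosaminoglycan-bearing region. The freed domain can stay in the tissue, but it lacks the chains needed to reach the high-salt peak. Purification could well weaken your best peptides.

Start with a pilot on a few specimens.

1. Dialyse into buffer containing 150 mM NaCl at pH 7.5, and set aside the unfractionated aliquot.
2. Run a DEAE salt gradient, saving the flow-through, early peak (about 250–600 mM) and late peak (650–900 mM). Adjust the cuts using absorbance at 280 nm and a dimethylmethylene blue assay.
3. Deglycosylate and trypsinise everything identically, then inject equal peptide amounts.
4. Sum intensities in 50-residue bins and plot log2(late peak/extract) along aggrecan's domains. Expect gaps where the chains attach. Compare fractions within dogs by repeated-measures ANOVA with Bonferroni correction.
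5. Read each ratio as roughly f/p, assuming comparable response. Here f is the recovered share of molecules containing the peptide, and p is the recovered share of all protein. If you kept 30% of the protein but 10% of G1, its signal would drop to a third.
6. Immunoblot the fractions. Small G1 fragments should favour the extract and early peak, while large species, decorin and biglycan should favour the late peak. That pattern separates fragment sorting from a failed column.
7. For the full series, assay G1 in the extract. To follow chain-bearing aggrecan too, test G3 alongside G1 in the late peak, remembering that G3 also occurs on C-terminal fragments.

Report the domains individually, because a single aggrecan value can hide a G1 loss behind a G3 gain. These expectations rest on limited evidence from aorta, so include your mildest grade in the pilot. Discs with little cleavage may still show G1 enrichment.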